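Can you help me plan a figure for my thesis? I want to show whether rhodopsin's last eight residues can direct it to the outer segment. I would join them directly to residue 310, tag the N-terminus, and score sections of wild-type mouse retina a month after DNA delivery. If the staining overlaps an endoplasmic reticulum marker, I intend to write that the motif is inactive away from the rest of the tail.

Move your junction one residue later, to keep lysine 311. In wild-type mouse rods, tailless rhodopsin needs both this helix-flanking lysine and its motif to reach the outer segment, so your current fusion makes a working motif look inactive.

Give the figure four panels: the bare truncation, motif alone, a short native stub containing the lysine, and lysine plus motif. Plot the outer segment's share of total tag signal for each, expecting about a third with lysine plus motif. Base your thesis statement on the difference between that construct and the stub.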